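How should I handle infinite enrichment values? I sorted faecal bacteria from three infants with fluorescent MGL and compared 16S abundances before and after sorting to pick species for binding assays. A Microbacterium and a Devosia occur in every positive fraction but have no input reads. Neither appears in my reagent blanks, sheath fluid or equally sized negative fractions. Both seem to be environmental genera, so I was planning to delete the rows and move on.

Remove them from the calculation, but keep them for testing. Recurrence across infants with clean controls is what you would expect if sorting concentrated rare binders. An environmental origin would not rule that out, since MGL recognises surface sugars wherever the cell came from.

Skip pseudocounts, and grow the species matching both variants along with your top-ranked candidates. Stain at your sorting concentration, and call binding specific only if 100 mM GalNAc and 10 mM EGTA each reduce it. Report any that pass as binders detected only after sorting, without claiming that they colonise the infants.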